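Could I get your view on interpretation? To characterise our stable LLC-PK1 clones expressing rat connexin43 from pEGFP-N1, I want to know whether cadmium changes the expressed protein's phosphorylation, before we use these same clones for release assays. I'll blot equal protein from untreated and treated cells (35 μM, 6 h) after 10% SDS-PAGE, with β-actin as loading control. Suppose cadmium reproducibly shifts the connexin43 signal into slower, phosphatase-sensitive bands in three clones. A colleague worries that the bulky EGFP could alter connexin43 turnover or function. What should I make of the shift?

Phosphorylation at certain sites in connexin43's C-terminal tail slows its migration in SDS-PAGE, and collapse of the slower bands with phosphatase identifies phosphate as the cause. Your construct places EGFP after that tail, giving a fusion of roughly 70 kDa, well separated from any endogenous connexin43 at around 41–46 kDa. You can therefore follow the expressed protein on its own.

Your colleague is right that the tag can affect the protein's behaviour, for example by masking the C-terminal binding site for ZO-1. That would matter if you were claiming that native connexin43 responds identically. But you are asking what happens to the expressed protein in these clones, and the same fusion will be present in your release assays. The tag is also there in both untreated and treated cells, so it takes cadmium to produce the difference between the lanes. Agreement among three clones makes a quirk of one integration site unlikely.

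I would take the shift at face value: cadmium changes the phosphorylation state of the expressed connexin43-EGFP, moving the pool towards more phosphorylated, slower-migrating forms. Quantify the slower bands as a fraction of the total fusion signal in each lane, and compare treated with untreated cells within each clone. Use β-actin to check loading and to assess any change in total fusion protein, and show the phosphatase-treated samples alongside.

You can report that 35 μM cadmium for 6 h increases the proportion of slower-migrating, phosphorylated connexin43-EGFP in three LLC-PK1 clones, and go ahead with the release assays in those cells.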